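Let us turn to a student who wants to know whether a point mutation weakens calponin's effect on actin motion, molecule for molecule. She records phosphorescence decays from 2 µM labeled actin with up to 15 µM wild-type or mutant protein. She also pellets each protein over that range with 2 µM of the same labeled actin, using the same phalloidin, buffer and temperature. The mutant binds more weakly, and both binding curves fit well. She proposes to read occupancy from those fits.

Can she? We would hesitate if her constants came from a different actin concentration. They are apparent values, and they can transfer for one variant yet fail for another, even after depletion correction. But look at her tubes. Both experiments used 2 µM actin under identical conditions, and she covered the full titration for each protein. Her fits already describe what was bound in the cuvette. She should therefore go ahead, allowing for depletion as usual, and plot the restriction of motion against molecules bound per protomer. She needs no further spins.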